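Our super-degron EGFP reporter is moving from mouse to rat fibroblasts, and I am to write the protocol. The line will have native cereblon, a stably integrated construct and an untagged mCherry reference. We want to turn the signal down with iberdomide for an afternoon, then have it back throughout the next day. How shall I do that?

With an unfamiliar species I am tempted to dose heavily for insurance, but this switch has to work in both directions. Beyond saturation, additional compound contributes little except a risk of continued action after removal, possibly from residue in the cells. Too much iberdomide could thus make me dismiss the rat line as unable to recover.

In mouse cells, dose settles the matter. EGFP washed free of 0.1–1 μM medium rises at 3 h, then falls by 6 h despite rewashing. About 10 nM depletes at almost the same speed and gives roughly 70% recovery from 3 through 24 h. Rat cells may differ, so I will test 0.1, 1, 3, 10 and 30 nM for 6 h, rinse them all, and compare with washed vehicle at 0, 3, 6 and 24 h. The protocol will specify the lowest effective dose whose early recovery lasts.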